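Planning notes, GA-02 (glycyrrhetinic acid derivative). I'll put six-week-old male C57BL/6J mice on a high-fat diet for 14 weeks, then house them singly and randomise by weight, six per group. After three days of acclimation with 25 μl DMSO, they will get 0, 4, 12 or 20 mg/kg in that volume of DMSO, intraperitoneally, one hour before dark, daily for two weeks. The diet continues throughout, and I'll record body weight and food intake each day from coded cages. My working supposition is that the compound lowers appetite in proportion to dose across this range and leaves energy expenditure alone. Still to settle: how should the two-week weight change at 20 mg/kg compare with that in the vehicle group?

The 20 mg/kg group should lose weight relative to vehicle, and by the largest margin of the three doses. Vehicle mice should stay roughly level or gain a little.

On my supposition, intake falls most at the top dose while expenditure is unchanged, so the deficit must come from body stores. As a rough estimate, these mice eat 12 kcal a day, so each sustained 10% reduction removes about 17 kcal over two weeks, equivalent to around 2 g of adipose tissue. The actual gap depends on how strongly appetite falls.

Could the abdominal injections themselves suppress feeding enough to create that gap? Handling and DMSO can cause a dip, but controls receive the same 25 μl, roughly 0.6 ml/kg, by the same route at the same hour. The three acclimation days should also absorb much of the initial response. Any remaining procedural effect is shared and drops out of the comparison. I'll compare percentage weight change from the first dosing day, alongside cumulative intake.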